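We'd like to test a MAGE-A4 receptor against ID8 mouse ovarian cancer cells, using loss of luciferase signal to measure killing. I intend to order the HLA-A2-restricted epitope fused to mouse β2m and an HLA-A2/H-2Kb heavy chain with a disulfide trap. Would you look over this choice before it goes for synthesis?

Change the order to include the human β2m leader, human β2m, native Y84 and H74L, with no trap. That trimer works for NY-ESO-1 in B16, where mouse-β2m versions with a trap or Y84A get no reaction from T cells that kill pulsed targets. Neither outcome is established for your epitope and line, so check recognition using an irrelevant-epitope counterpart. Also make ID8 expressing the untethered hybrid. After any negative result, pulse those with peptide and run both targets, IFN-γ-pretreated, against the same T cells. If specific killing appears only with pulsing, put your effort into the construct.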